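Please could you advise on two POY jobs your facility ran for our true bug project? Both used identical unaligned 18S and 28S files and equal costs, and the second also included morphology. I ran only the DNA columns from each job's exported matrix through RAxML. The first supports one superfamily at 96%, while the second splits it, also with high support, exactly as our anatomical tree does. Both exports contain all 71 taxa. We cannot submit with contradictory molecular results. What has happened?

Almost certainly, morphology has influenced the DNA alignment in the second export. POY optimizes sequence homologies and the tree together, and the matrix it exports is an implied alignment, built on the winning tree. In the second job, morphology helped choose that tree, so the gaps were placed to suit it, even under equal costs. Removing the morphological columns leaves that influence in place.

The second RAxML result is therefore not independent molecular confirmation of your anatomical tree. The 96% may also be inflated, because the first alignment was likewise fitted to its own tree, and bootstrapping treats the columns as fixed.

To confirm this, check whether each RAxML tree matches its parent POY tree at that node. Also strip the gaps from both exports and verify that the sequences are identical for each taxon. If they are, and the RAxML settings matched, alignment explains the conflict. If not, correct the export or column extraction first.

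For the paper, I would do the following:

- Realign the original 18S and 28S files separately, without POY, using MAFFT E-INS-i or, to take secondary structure into account, Q-INS-i.
- Prepare one full matrix and one with ambiguous regions removed by a stated rule, such as trimAl's `-automated1`.
- Analyse both in RAxML under GTR+G, partitioned by gene, with 1,000 bootstrap replicates.
- Compare the best trees with the superfamily intact and split, using an AU test in IQ-TREE within each matrix. Likelihoods from different alignments are not comparable.

If one arrangement holds across these analyses, report it as your molecular result, even if it disagrees with the anatomy. If support collapses or depends on the variable regions, report that these genes do not resolve the superfamily, which is a publishable finding.

Leave out the two RAxML runs on the exports. The combined POY tree may itself hide molecular conflict, so rerun both jobs before presenting them. Load regions that align confidently by secondary structure as prealigned, so morphology cannot shift them, and each ambiguous region as its own unaligned fragment, keeping non-homologous helices apart. Expect slightly longer trees, since freer alignment lowers cost. Morphology can still influence the ambiguous fragments, so also check the superfamily using the fixed sites alone.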